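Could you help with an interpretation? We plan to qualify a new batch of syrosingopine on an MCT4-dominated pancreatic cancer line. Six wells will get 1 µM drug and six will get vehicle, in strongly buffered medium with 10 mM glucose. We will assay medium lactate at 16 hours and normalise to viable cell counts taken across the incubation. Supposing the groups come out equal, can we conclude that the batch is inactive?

Unequal cell numbers would be most people's worry, but your counts cover that.

I'm more concerned that you are judging the width of an exit by what passes through it over many hours, while the source keeps running. Material collects behind a narrowed exit and pushes harder. Provided the source tolerates the backlog, outflow climbs until it matches production again.

Your source is glycolysis, your exit is the monocarboxylate transporter (MCT), and the backlog is cytoplasmic lactate. A good batch could halve permeability, leave the overnight total almost untouched, and be thrown away.

Lactate build-up can largely offset partial MCT inhibition in pancreatic lines. Labs differ, though, and output can stay lower in breast cancer and osteosarcoma lines, so check yours by measuring permeability alongside sustained output.

Load cells with the pH dye cSNARF1, calibrate it, and equilibrate them with 30 mM lactate for about five minutes. Switch quickly to lactate-free solution, with drug in both. Multiply the initial rise in intracellular pH per unit time by separately measured intrinsic buffering capacity, then divide by the product of internal proton and lactate concentrations. Track intracellular pH in the overnight conditions too, since slight acidification can lower output by itself. If permeability falls by about half while output holds, the batch works and the cells are compensating.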